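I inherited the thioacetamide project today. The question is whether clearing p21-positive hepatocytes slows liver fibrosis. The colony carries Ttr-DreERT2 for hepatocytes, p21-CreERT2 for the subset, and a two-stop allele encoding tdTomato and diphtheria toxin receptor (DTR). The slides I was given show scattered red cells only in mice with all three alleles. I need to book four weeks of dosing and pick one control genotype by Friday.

Which cells end up one stop from expressing DTR? With Cre alone, few do, but with Dre alone, nearly every hepatocyte does. Even rare leak there could mean scarring after weeks of toxin, which Cre-only controls would miss. Dark cells prove little, since traces of DTR suffice.

So I'll book Ttr-DreERT2 DTR littermates on identical tamoxifen, toxin and thioacetamide, and disclose the unmatched p21 driver. This risk isn't firmly established, so I'll first check their ALT, cell death and collagen without thioacetamide, with and without toxin.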